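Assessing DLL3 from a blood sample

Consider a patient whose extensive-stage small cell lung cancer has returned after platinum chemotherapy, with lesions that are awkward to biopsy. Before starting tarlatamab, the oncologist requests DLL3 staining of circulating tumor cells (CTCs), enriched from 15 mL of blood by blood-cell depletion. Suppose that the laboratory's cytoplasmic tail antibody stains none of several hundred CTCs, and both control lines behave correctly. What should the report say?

The report should read "DLL3 cytoplasmic epitope not detected". The score is the number of DLL3-positive CTCs divided by all CTCs, and anything below 25% is low. High scores predict response or stable disease, while about three in four low scorers progress.

It is tempting to add that the drug has nothing to bind. Tarlatamab, however, attaches to the extracellular domain, which this antibody does not examine, and tumors can respond despite plentiful negative CTCs and sound controls. Such cells can lack a normal splice variant of the tail. The likeliest interpretation is that this change defeats the stain while leaving the drug's site exposed.

Divide the reserved cells and stain them in parallel with the tail antibody and a validated extracellular antibody, including positive and negative lines. If only the extracellular antibody binds, sequence the tail-encoding region of the transcript and try an antibody matched to the drug's site, revalidating the cutoff. If neither binds, reconsider biopsy, since expression varies within tumors.

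For this patient, record an unfavorable score, order the extracellular stain, and keep tarlatamab available.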